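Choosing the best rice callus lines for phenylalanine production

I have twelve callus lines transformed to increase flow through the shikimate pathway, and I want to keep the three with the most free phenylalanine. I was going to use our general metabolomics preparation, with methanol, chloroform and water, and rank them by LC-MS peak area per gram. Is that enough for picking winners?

You might pick the best arogenate accumulators instead. Without buffer, roughly half of any arogenate turns into phenylalanine during preparation, which can reorder your lines.

Make the phase split alkaline by using chilled 1% 2-amino-2-methyl-1-propanol, pH 10, in place of water. After freeze-drying, dissolve the polar fraction in 80% methanol with 1 mM NaOH.

Separate on zwitterionic HILIC and rank only the peak that coelutes with authentic phenylalanine, because arogenate mimics it in the spectrometer.

The effect in callus is uncertain, so try both preparations. Extra phenylalanine and reduced arogenate with water reveal conversion.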